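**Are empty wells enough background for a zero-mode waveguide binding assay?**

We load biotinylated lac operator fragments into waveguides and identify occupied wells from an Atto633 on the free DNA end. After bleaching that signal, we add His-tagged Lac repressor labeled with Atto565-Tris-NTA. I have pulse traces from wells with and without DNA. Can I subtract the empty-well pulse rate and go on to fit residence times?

**Accepted answer**

Empty wells lack the mapping dye as well as the DNA. Atto633 has been reported to interact with Atto565-Tris-NTA, so some pulses unique to occupied wells could be label sticking to dye. These would survive your subtraction and enter your residence times. Bleaching is no guarantee, since the darkened product stays attached.

Remake the fragment so that you can detach the dye:

1. Place a restriction site about six bases from the fluorescent primer's 5′ end. It must be unique, and cutting must leave the operator and its flanks anchored.
2. Identify occupied wells using very little light.
3. Digest on the chip in darkness, for a time that takes signal loss to a plateau in a pilot with a no-enzyme control.
4. Rinse thoroughly, reimage, and reject wells that still fluoresce.
5. Add repressor and analyze the remaining mapped wells.

The report was qualitative, came from a polystyrene-coated surface, and did not establish sticking after bleaching. Try free label and labeled repressor on cut and uncut operator-mutant DNA. If cutting changes nothing, you can omit it.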